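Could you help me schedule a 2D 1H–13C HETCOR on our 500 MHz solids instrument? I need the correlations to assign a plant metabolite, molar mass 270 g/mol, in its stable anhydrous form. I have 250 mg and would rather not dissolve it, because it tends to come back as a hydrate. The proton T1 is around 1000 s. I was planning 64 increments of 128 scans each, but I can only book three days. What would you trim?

Most people would cut the scans or shorten the delay, but your experiment needs about four months, and squeezing it into three days would sacrifice most of the sensitivity. Change the relaxation instead. Vigorous dry milling with a little copper(II) chloride can deliver a proton T1 near 1 s in the same polymorph, with no dissolution needed. Your full experiment would then take about three hours.

1. Collect a reference diffraction pattern and hold back 100 mg.
2. Combine 150 mg with 1.2 mg anhydrous CuCl2, giving 1.6 mol%. Ball-mill without liquid for half an hour at 30 Hz.
3. Check diffraction for hydrate, other phases or amorphous material. If any has formed, treat a fresh portion less vigorously.
4. Run saturation recovery with logarithmic delays across 0.01–30 s and a few far beyond. If it is still slow, mill longer or add copper, then repeat the diffraction.
5. Acquire with a delay of 1.3 times the resulting T1.

Success is not established across compounds, and yours could react with copper, so inspect the 1D shifts and linewidths before starting the 2D.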